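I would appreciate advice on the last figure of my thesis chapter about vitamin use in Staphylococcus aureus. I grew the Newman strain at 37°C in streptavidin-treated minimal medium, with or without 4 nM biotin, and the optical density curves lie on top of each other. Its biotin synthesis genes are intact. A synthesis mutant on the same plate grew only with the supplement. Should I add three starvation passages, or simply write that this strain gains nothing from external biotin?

Growth curves show a vitamin's benefit only under conditions where making it holds the cells back, and that can change with temperature. At the optimum, S. aureus may supply itself with biotin fast enough to show no gain, while at 30°C the supplement can raise its growth rate by something like half.

Your mutant indicates that the depletion worked, so postpone both the passages and the conclusion. Repeat the comparison at 30°C, ideally alongside 37°C and a warmer condition. Keep the medium, dose and mutant control unchanged. Start from once-washed cells at OD600 0.0001, and record for about 40 hours so that the slower culture has time to grow.

Take the slope of ln(blank-corrected OD) versus time in each exponential phase and convert it with doubling time = ln2/slope. Plot the paired values by temperature, naming the medium.

Not every laboratory finds this pattern, so verify it with independent Newman cultures. For now, your chapter can only say that no benefit was detectable at 37°C in this medium.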